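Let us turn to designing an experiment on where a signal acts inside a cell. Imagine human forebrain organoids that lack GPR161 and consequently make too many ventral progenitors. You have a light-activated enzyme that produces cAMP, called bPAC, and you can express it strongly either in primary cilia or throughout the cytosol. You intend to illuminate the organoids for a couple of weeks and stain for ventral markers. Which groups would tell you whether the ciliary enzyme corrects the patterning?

Most of you will reach for two groups, with the ciliary enzyme as the treatment and the cytosolic enzyme as the negative control. It looks tidy, since the cyclase and the light are the same and only the address differs. But in these organoids, prolonged activation lowers the number of ventral progenitors at either address. Your baseline moves along with your treatment, and you may walk away believing that a working construct did nothing.

So give each construct its own dark cultures, and ask how far light lowers the NKX2.1- or NKX2.2-positive fraction within that line. Then illuminate the parental mutant, which has no bPAC, beside the cytosolic line, at the same dose and for just as long. Fewer ventral cells in the cytosolic line means it is not inert.

Notice what you may conclude. Rescue from the cilium shows sufficiency. A similar response from the cytosol does not establish that the constructs are equally potent. Unless compartment specificity has been demonstrated in your system at your dose and duration, design the experiment with two treatments in it.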